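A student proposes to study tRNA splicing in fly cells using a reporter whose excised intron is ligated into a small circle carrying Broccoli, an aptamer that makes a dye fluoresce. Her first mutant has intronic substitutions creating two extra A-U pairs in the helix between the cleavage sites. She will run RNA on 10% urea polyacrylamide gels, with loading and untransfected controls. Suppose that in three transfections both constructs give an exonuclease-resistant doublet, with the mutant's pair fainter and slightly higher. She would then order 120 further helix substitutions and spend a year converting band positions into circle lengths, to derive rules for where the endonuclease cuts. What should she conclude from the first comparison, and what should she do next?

The tempting reading is that a longer helix moves a cleavage site and yields a larger circle. Substitutions add no nucleotides, so a true size increase would require altered cutting or end processing. Two to four extra nucleotides in a circle of roughly a hundred would change its length by a few percent, which a 10% gel can resolve. The reading is therefore possible.

Linear intermediates are an unlikely explanation because both bands resist exonuclease. Untransfected controls address endogenous RNA, and three transfections make a chance lane distortion improbable. None of this establishes that position measures length.

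Folding competes with denaturation, and covalent closure favours folding because the partner strands can never drift apart. Broccoli is also known to contain a stable G-quadruplex. Some structure could thus survive in urea, and if the new pairs remain in the circle, they could alter its shape enough to change mobility by a few percent. The direction is hard to predict, and linear markers cannot calibrate circles.

The unmutated construct already exposes the ambiguity, since one sequence gives two bands. These could be two lengths, two conformations or two modification states. Both moving together fits a shared displacement of cleavage, but equally fits unchanged junctions with altered mobility. Every one of the 120 substitutions could change folding as well as cutting, so a year of reproducible measurements might yield rules about electrophoresis.

Faintness is no more decisive. Abundance reflects production against decay and dilution, while any dye-based signal also depends on aptamer refolding.

The supported conclusion is that the mutant very probably still forms circles, with lower signal and altered migration. Whether the cuts have moved remains open. Before ordering the library, she should excise all four bands separately, reverse transcribe around the circles and sequence across their junctions, which should take a week or two. If length differences account for the positions, gels have provisional value as a screen. If the junctions are identical, band position must be abandoned as a ruler, and the cleavage rules should come from junction sequencing.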